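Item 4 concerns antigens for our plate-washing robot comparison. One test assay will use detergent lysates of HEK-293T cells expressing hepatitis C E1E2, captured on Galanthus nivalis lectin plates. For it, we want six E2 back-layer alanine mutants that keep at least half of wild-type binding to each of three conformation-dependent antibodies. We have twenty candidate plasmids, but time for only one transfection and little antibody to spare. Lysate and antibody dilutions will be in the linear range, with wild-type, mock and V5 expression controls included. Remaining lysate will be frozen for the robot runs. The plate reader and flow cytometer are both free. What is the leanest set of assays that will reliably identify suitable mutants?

The property required is antibody binding to detergent-extracted E1E2 on a lectin plate, so a lectin-capture ELISA measures it directly. Flow cytometry would report on protein still held in a membrane. A back-layer substitution might be tolerated there yet loosen the fold after extraction, and any disagreement would have to be settled in favour of the ELISA. Cytometry would therefore consume cells and antibody without changing the selection.

If mutants chosen by ELISA later failed on the robots, the likeliest unexamined assumption would be that fresh and thawed lysates are the same reagent. Freezing concentrates salts and detergent, can shift pH, and exposes protein to ice surfaces. Wild-type E1E2 may tolerate this while a marginally stable mutant does not, and the linear V5 epitope would not reveal the loss. Such damage is only a possibility, but screening material that has already been frozen covers it without an extra well.

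Expression differences matter less than they would in epitope mapping. A mutant that binds poorly because little is made is still a poor antigen at that dilution, so V5 should explain low signals without being used to rescue them. Saturation could disguise weak binding, but the linear dilutions exclude it. Host glycoproteins compete for the lectin about equally at matched lysate input, and the mock supplies the background. Twenty mutants and two controls in duplicate require 44 wells per antibody.

Run only the lectin-capture ELISA, in duplicate, with the three antibodies and planned controls. Freeze all lysates in single-use aliquots first and screen one thawed aliquot, matching the robot runs. Choose the six mutants whose weakest mock-subtracted signal is furthest above half of wild type. This should identify suitable mutants reliably, although it cannot guarantee that six qualify.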